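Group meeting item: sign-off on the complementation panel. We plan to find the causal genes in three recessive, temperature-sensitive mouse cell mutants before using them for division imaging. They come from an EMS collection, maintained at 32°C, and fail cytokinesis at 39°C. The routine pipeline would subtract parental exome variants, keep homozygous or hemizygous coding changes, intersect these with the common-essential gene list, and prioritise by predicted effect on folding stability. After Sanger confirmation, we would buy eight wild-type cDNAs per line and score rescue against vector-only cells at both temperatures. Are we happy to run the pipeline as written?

EMS mainly causes point mutations, so exome sequencing is a sensible start. Parental subtraction removes background, Sanger sequencing removes false calls, and recessiveness makes wild-type cDNA rescue appropriate. Vector-only cells at both temperatures cover delivery effects. The larger danger is discarding the causal gene before any cDNA is bought.

The essential-gene and stability filters both assume that 39°C simply unfolds a marginal mutant protein that cells always need. But warming also acts on the rest of the cell, altering membrane fluidity, cytoskeletal dynamics and chaperone demand. A gene can be dispensable for division at 32°C and become necessary at 39°C. Complete loss of that gene would give a recessive, temperature-sensitive cytokinesis defect without any thermolabile mutant protein.

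Such a gene could easily be absent from a common-essential list, which reflects growth at about 37°C across many lines. Its nonsense or splice allele could also be overlooked by a ranking based on folding stability. Nothing described distinguishes this situation from the classical missense one. The classical explanation may well hold for some of the mutants, but the chance of losing at least one of three is substantial, and eight cDNAs from the wrong shortlist would all fail uninformatively.

The zygosity filter has a related gap, since two different damaging alleles can inactivate a gene while each appears heterozygous. Retaining those cases should add few candidates.

The pipeline should therefore be revised before sign-off. Keep all genes with every copy plausibly damaged, including compound heterozygotes, and use essentiality only as supporting evidence. Then rank likely nulls alongside destabilising missense changes, favouring links to cytokinesis or membrane biology when filling the eight slots. Confirmation and rescue can proceed as planned.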